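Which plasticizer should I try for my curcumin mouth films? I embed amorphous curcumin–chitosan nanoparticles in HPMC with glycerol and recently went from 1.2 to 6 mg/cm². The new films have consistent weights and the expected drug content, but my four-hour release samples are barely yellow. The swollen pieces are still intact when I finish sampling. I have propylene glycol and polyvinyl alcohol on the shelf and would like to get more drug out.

Replace the HPMC first. At high loading, these particles probably dissolve faster than curcumin can leave the gel, and the drug precipitates there. Release can sink to a few percent, leaving you with fewer milligrams in solution than the weaker film gave. Good drug content does not protect against this.

Propylene glycol is unlikely to fix it. A little polyvinyl alcohol may help lightly loaded films, but that benefit does not reliably carry over, and entrapment can suffer.

Cast your 6 mg/cm² formulation in hydroxypropyl starch, with pregelatinized starch as a backup. Run these against both HPMC loadings in simulated saliva and confirm that they disintegrate sooner. Read the pale samples with minimal dilution against low standards, and graph mg/cm² as well as percent released. A suitable matrix can free most of the dose within hours.

The precipitation explanation is inferred from limited evidence. Check that your medium can dissolve the full dose, then assay the leftover gel and examine it by X-ray diffraction. Before adopting starch, verify content uniformity and look for crystallization during storage.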